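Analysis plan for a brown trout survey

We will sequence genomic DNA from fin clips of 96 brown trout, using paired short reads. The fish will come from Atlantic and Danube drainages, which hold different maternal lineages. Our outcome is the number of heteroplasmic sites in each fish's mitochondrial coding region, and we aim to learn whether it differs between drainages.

Aligners favor reads that resemble the reference, so mixed-site counts can change with the reference although true heteroplasmy cannot. In donkeys, identical reads give far more mixed sites against the other clade's reference than against their own. Whether trout behave likewise is unsettled, so we will treat a single reference as a possible source of false drainage differences.

We will first map to the standard reference, discard duplicates and quality-failed reads, and retain properly paired primary alignments with mapping quality above 30. Consensuses built at minimum base quality 20 and depth 5 will supply a coding-region tree for assigning lineages. For each unrepresented lineage, we will choose a quality-checked sequence near its root.

Four fish per lineage will then be mapped to their own and the other lineage's reference under identical settings, counting sites with a minor-base frequency of at least 0.15. Bias would show as lower counts on each fish's own reference. If counts barely change, we will retain the standard reference and examine high scorers for nuclear mitochondrial copies, contamination or real heteroplasmy. If they fall, we will remap all 96 fish by lineage before filtering samples or comparing drainages.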